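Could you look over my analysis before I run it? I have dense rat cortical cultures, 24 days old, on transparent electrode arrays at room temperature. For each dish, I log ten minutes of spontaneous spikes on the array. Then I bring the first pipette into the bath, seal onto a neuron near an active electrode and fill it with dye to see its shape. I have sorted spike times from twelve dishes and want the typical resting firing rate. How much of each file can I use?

You can use all ten minutes, subject to your normal quality checks.

The thing to check in an experiment like this is the order of events. Approaching and sealing onto a neuron can mechanically start a calcium wave that leaves some of its neighbors more excitable for minutes. Spike logging that follows a nearby seal should therefore be put off for 5 to 10 minutes, preferably 10. Your files end before the first pipette enters the bath, so the seal cannot have affected them. Trimming their opening minutes on that account would only cost you data.

Go ahead with the ordinary analysis.

1. Keep units with stable waveforms and few refractory-period violations, applying the same criteria to every dish.
2. Divide each unit's spike count by 600 seconds to get its rate in hertz.
3. Take the median within each dish, since firing rates are usually skewed.
4. Report the twelve dish values with their center and spread, and say which dishes share a plating.

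Mention that the result describes active neurons, because spike sorting cannot find silent ones.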